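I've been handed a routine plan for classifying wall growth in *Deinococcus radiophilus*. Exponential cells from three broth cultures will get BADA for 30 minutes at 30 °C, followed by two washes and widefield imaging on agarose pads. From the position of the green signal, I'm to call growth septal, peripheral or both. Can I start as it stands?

Two of those three verdicts rest on a region being dark. Darkness is ambiguous with any incorporated probe, since either nothing was made there or something was made without the probe.

The verdict I'd distrust most is "peripheral". In *D. radiodurans*, this pulse gives a green outer wall and essentially unlabeled septa, yet both regions expand. With the cause unknown, kinship gives me only a suspicion about *D. radiophilus*. Still, I could end up denying growth in septa that I simply couldn't see.

I'll check against a membrane stain first, borrowing the *D. radiodurans* conditions of 30 µM BADA with 15 µM Nile Red added for the final 15 minutes. After washing, I'll look for septa that appear in red but not in green. If I find them, I'll classify by a chase, imaging aliquots straight away and after one measured doubling, and checking that growth is normal and the label stays fixed. In 40–50 stage-matched pairs per time, I'll follow the original green wall and the original red-only septum into the daughters. I'll call growth purely peripheral only if the green length increases and the red-only length doesn't.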